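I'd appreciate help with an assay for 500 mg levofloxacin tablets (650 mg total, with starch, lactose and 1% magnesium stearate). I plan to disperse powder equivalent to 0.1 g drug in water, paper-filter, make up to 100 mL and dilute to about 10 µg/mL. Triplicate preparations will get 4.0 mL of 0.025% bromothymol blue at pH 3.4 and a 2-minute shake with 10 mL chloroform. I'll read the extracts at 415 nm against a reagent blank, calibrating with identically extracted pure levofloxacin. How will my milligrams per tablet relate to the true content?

You would expect the result to match the true content, close to 500 mg for a correctly made tablet. At pH 3.4, protonated levofloxacin pairs with the bromothymol blue anion and carries it into chloroform. Standards and samples undergo the same extraction, so incomplete recovery cancels, and the reagent blank accounts for dye that extracts on its own.

What could undo this is the excipients, since they are present only in the samples. To bias the result, they would have to hold back drug, compete for dye or carry extra colour into the chloroform, and be abundant enough to do so measurably.

Your portion of powder weighs 130 mg and contains only 30 mg of excipients. Even if all of that passed the filter, it would amount to 3 µg/mL after dilution. Lactose and starch are neutral, form no ion pairs and do not enter chloroform appreciably. Magnesium stearate sounds more troublesome, because magnesium binds fluoroquinolones and stearate is a lipophilic anion. However, there is only 1.3 mg of it, and it is practically insoluble, so most stays on the paper. Complete carryover would give roughly 0.2 µM against 28 µM levofloxacin, less than one magnesium ion per hundred drug molecules. Acid further weakens that binding and leaves stearate largely as uncharged stearic acid. Nor should drug remain undissolved, as 1 mg/mL is well below its water solubility.

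The straightforward expectation therefore holds. With the residue rinsed through as you make up to volume, your milligrams per tablet should equal the true content within ordinary preparation and extraction error, roughly a few percent, with no meaningful bias from the excipients.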